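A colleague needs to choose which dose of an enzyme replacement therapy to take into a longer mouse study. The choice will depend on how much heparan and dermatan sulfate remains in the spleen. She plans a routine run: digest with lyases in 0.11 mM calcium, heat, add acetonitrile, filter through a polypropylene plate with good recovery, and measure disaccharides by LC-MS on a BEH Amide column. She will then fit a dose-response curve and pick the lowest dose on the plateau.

The curve will be only as good as the peak areas, and two parts of this preparation put them at risk. The main one is the absence of EDTA. On calcium-containing digests, her column's separation deteriorates relatively quickly without it and is maintained with it. The basis is practical use rather than a head-to-head test, but she should make the change, because drifting separation could distort the differences between doses.

The other is the plate. Polypropylene plates, like polyethersulfone ones, shed plenty of PEG-like polymer into water/acetonitrile, however good their recovery. PEG can suppress ionization, making low residual levels harder to measure just where she needs to locate the plateau.

She should revise the preparation before starting. Finished digests get EDTA to 2.5 mM, followed by 10 minutes at 95 °C and 5 minutes at 3364 × g. Supernatants go through a 30 kDa cellulose plate (Millipore MSUN03010) at the same settings, and only then are mixed 1:1 with acetonitrile in glass. She should choose the dose from spleens prepared that way.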